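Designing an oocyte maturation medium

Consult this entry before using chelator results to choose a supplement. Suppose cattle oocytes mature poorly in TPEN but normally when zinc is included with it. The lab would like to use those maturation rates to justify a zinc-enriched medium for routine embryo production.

1. Zinc rescue data cannot identify the missing metal. In aerated, zinc-free buffer, TPEN captures Cu(I) from a strong synthetic ligand as oxygen traps it as Cu(II), and zinc preloading also prevents this.
2. Test copper in oocytes by running the membrane-permeant Cu(I) chelator PSP-2, free and preloaded with equimolar Cu(I), beside TPEN and vehicle. Measure viability and copper to catch toxicity or failed depletion.
3. If PSP-2 impairs maturation and its loaded form is inactive and nontoxic, investigate copper before reformulating. If copper falls without effect, check manganese and seek independent zinc evidence first.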